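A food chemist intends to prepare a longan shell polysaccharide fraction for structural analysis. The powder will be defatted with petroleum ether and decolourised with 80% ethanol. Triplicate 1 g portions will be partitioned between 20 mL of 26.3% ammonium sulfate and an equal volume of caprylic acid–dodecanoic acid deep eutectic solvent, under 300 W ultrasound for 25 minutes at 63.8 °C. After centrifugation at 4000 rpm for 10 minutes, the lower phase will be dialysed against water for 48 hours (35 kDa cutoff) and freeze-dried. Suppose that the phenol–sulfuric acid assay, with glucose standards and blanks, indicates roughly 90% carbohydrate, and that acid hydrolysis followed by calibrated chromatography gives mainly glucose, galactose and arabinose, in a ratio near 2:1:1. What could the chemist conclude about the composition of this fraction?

Defatting and the ethanol wash remove lipids, many pigments and free sugars. Polysaccharides then partition into the lower, aqueous salt phase, and dialysis removes ammonium sulfate and remaining small molecules.

Proteins and nucleic acids could also be retained by a 35 kDa membrane, but to alter the conclusion they would have to make up much of the dried mass. A carbohydrate content near 90% leaves only roughly a tenth for them, moisture and ash together. Protein gives little colour with phenol–sulfuric acid. Nucleic acid sugars do react, but enough RNA to inflate the result substantially would make ribose prominent in the hydrolysate, and DNA is a minor constituent of such shell tissue. The percentage is approximate because different sugars give different colour yields.

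The chemist can conclude that the fraction is predominantly polysaccharide, roughly 90% as glucose equivalents, and built mainly from glucose, galactose and arabinose at about 2:1:1. Whether these belong to one polymer or several, and how they are linked, is for the structural analysis to establish.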